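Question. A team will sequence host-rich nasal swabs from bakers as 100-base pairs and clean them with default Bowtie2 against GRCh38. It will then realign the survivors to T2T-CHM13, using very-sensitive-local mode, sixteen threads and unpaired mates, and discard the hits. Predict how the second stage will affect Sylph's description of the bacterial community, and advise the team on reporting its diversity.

Model answer. The second stage lowers the bar for throwing data away, upstream of a detection threshold. In such an arrangement, well-supported items survive a small loss of evidence while poorly supported ones disappear entirely. Measures of presence therefore respond much more than measures weighted by abundance.

The poorly supported items here are rare species. Richness and Shannon diversity should fall, evenness should rise, and Bray-Curtis dissimilarity between stages should be small. The team could mistake this for a simple, even community typical of bakers. The cause is probably removal of true bacterial reads, removal of human reads underlying false calls, or both.

The magnitude cannot be deduced, but in nasal data very-sensitive-local, unpaired filtering is known to be capable of cutting Sylph richness by about two-thirds. The drop occurs with either human reference, which points to the alignment settings.

The team should therefore hold the reference at T2T-CHM13 and produce default end-to-end and sensitive unpaired versions of its real samples, requiring both mates to survive. After identical profiling, it should report both counts and each sample's loss, 1 − (sensitive count / default count), presenting neither count as the true one.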